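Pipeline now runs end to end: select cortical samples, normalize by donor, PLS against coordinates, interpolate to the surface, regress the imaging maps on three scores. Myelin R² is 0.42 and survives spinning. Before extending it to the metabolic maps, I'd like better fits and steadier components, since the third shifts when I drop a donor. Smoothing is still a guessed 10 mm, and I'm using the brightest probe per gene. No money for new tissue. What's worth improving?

I'd start by moving the cortical selection to after the PLS. Normalize each donor across cortex, subcortex, brainstem and cerebellum together, fit on everything, then project only the cortical scores. That roughly doubles your samples for free. Differences between structures can also help PLS find axes that vary only weakly within cortex, improving myelin and metabolic fits. The gain isn't guaranteed, so bootstrap the R² difference against your current fit and repeat the donor drops.

Next, the brightest probe isn't necessarily the most reliable. Assuming this is the Allen atlas, use abagen to reannotate probes, drop those below background in over half the samples, and choose by RNA-seq agreement or differential stability. Then keep roughly the half of genes most consistent across donors, selecting within each training fold.

Check whether the third component is really unstable or just rotating with the second. If Procrustes alignment of the leave-one-donor-out weights restores agreement, your regression is largely unaffected. If one donor drives the change, inspect its coverage and try left hemispheres only, since just two donors have right-sided samples. If it stays unstable, use two components.

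For smoothing, try 5, 10, 15 and 20 mm along the surface, and choose the width that best predicts held-out donors' sample scores. Tuning on myelin R² would reward blur.

Finally, regress myelin on three equally smoothed coordinates to see what expression adds. Freeze your settings before opening the metabolic maps, and don't worry if 0.42 barely rises.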